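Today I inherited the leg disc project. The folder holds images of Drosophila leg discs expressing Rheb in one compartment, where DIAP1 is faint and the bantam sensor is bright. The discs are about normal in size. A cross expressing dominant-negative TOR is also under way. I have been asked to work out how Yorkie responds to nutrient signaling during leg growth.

Two targets are down, but is Yorkie? In wing discs, high TOR lowers both with no detectable Yorkie change. DIAP1 and bantam both protect against apoptosis, so a response favoring death could remove them together. More images of the same pair won't tell me the cause.

My priority is transcription. I'll cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, and confirm that Yorkie knockdown lowers each in legs. I need several because ex-lacZ can miss TOR inhibition at 25°C and respond only with stronger GAL4 induction at 29°C. Then I'll compare DIAP1 protein with diap1 transcription. Less protein with steady reporters would point to a route around Yorkie.

I'll read localization and S168 phosphorylation only beside those reporters. With TOR inhibited, wing pouch Yorkie becomes more nuclear and less phosphorylated even as its binding and output drop. That accumulation doesn't seem to occur in legs, so I shouldn't assume the tissues behave alike.

If readouts disagree, I'll do Yorkie chromatin immunoprecipitation at diap1 and bantam, controlled with IgG, an unrelated locus and Yorkie knockdown. Wings take 150–200 discs per genotype and normally give just two- to threefold enrichment at diap1. Smaller leg discs may take more. To collect enough inhibited tissue, I'll induce throughout grown discs 8–10 hours before dissecting.

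The normal size could conceal extra growth canceled by death. I'll stain for active caspase, then restore DIAP1, bantam or both at levels that cause no overgrowth alone, watching for enlargement.

I'll write "reduced Yorkie activity" only if reporters fall, ideally with lower occupancy and unrelated genes unchanged. For now I can report two decreases, with a Yorkie-independent explanation favored. That preference rests on limited, mostly qualitative negative evidence from wings, with no known mechanism, so my leg controls must decide it.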